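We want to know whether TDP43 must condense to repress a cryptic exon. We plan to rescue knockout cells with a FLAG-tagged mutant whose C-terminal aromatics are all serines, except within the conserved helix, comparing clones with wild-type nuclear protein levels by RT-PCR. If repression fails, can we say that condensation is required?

Best answer: Poor expression is the usual objection, but your matched clones cover that. My concern is that many residues are being changed to remove one property. Residues often serve several functions, so the intended one can be blamed for another's loss. In a bacterial kinase, swapping tyrosine for phenylalanine to prevent phosphorylation can even mimic it, probably by breaking a contact between subunits.

Your mutant loses two tryptophans flanking the helix, so its failure could overstate the need for condensation. Those tryptophans support reporter exon skipping, although droplets form without them. I suspect, but don't know, that your exon needs them too.

Change only the phenylalanines in the disordered segments to serine, keeping the tryptophans, tyrosine and helix. This blocks condensation while largely preserving exon skipping. Test a tryptophan-only mutant alongside it. If the phenylalanine mutant stays diffuse and represses your exon, that argues against a requirement. If it fails, the question remains open.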